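A yeast geneticist might assume that prolonged exposure to a polymerase gives the fairest test of whether silenced DNA resists transcription. Yet protection is strong two hours after induction and weak under continuous induction, possibly because the enzyme exploits occasional openings. Any effect that erodes during an experiment looks small when judged at the end.

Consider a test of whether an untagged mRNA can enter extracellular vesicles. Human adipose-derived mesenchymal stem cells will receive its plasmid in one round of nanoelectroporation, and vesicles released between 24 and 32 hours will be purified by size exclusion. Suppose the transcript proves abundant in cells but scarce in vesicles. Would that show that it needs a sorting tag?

This design also inspects a triggered process late, when an early effect may have worn away. Poration corresponds to induction, and loading to protection, though the mechanisms differ. A readily packaged transcript could thus be declared excluded.

Abundance in the cells is no reassurance. Vesicle mRNA can peak alongside cellular mRNA, near 8 hours, ahead of peak particle release at 12. It then drops while expression stays high, probably because the response to poration subsides. Before adding a tag, collect successive 4-hour fractions from poration onward, measure transcript copies and particles in each, and judge packaging from the window with most copies per particle.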